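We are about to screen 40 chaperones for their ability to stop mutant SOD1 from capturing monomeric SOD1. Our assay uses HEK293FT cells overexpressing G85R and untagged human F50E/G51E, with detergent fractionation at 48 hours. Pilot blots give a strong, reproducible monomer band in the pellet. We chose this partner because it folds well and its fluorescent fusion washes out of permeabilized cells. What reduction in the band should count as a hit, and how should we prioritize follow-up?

No cutoff will identify capture blockers until you know whether that band depends on G85R. Overexpressed by itself for 48 hours in HEK293FT cells, untagged F50E/G51E becomes about as insoluble as the ALS mutant A4V. Your screen could therefore select chaperones that simply keep the reporter soluble. Good folding after purification does not exclude this, and washout measures a different property of a differently tagged protein.

1. Before screening, transfect the untagged monomer with empty vector in place of G85R. Match the screen's cells, monomer expression, timing and detergent, and include separate wild-type and A4V wells.
2. Calculate an aggregation index as pellet signal divided by supernatant signal, using equivalent loading. The pellet band alone would also reward chaperones that merely lower expression.
3. Keep the present readout only if the monomer's own index is near wild type. In that case, set your cutoff from the scatter among replicate controls. Otherwise, try lower expression or other interface substitutions, retesting dimerization for each new variant. Both remedies are unproven.
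4. If the index remains high, test each chaperone with and without G85R at 24 and 48 hours. A chaperone that lowers both indices may be acting on the monomer itself. You cannot isolate capture by subtraction, because G85R and the monomer can make each other less insoluble at 24 hours even though both pellet later. Call these hits solubility modifiers.
5. Follow up with fluorescent fusions. Apply 0.1% saponin for 30 minutes before fixation, and ask whether the chaperone reduces monomer retention in mutant inclusions.
6. Run each fusion alone and in both tag arrangements. RFP-tagged monomer can join YFP-tagged mutant inclusions while the reverse shows little recruitment. Avoid TurboRFP, which drives even wild type into inclusions.

Prioritize candidates whose effects survive the tag swap. If capture itself depends on the tags, the assay cannot yet support a claim that anything blocks it.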